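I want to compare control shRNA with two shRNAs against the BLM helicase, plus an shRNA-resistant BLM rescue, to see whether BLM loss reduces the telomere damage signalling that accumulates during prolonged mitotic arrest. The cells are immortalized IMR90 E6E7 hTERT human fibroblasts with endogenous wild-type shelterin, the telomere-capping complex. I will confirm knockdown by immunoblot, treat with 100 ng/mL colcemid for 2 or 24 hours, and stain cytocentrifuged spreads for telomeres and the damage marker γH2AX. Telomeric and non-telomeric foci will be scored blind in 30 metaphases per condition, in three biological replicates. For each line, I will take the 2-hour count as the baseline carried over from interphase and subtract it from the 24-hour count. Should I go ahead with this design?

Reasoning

BLM helps replicate telomeres, so depleting it could raise the damage that cells bring into mitosis and hide a reduction during arrest. Your subtraction deals with this because each line supplies its own baseline. Cells collected at either time went through S phase with the same knockdown, and colcemid acts on microtubules, so the inherited damage should be similar at both. A higher baseline could also leave fewer telomeres available to become damaged, but a diploid metaphase has 184 chromatid ends, and several extra foci would use up very little of that range.

The 24-hour sample will contain cells that have been arrested for different lengths of time, since they enter mitosis asynchronously. If BLM loss slows proliferation, fewer cells will arrive each hour, but a steady, lower rate of entry mainly changes the number of spreads and leaves the mix of arrest times much the same. E6 and E7 also disable the p53 and Rb responses that would otherwise halt stressed fibroblasts, so I see little reason to expect a false reduction from that source.

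As for whether a difference would really belong to BLM and telomeres, two hairpins and a resistant rescue make an off-target explanation unlikely, while the non-telomeric counts would reveal a general change in γH2AX signalling. With hTERT limiting erosion and shelterin intact, the ends should start out largely capped, which is what you need to see them lose protection.

Thirty metaphases also seems adequate. If counts varied between cells with a standard deviation of eight foci at 24 hours and three at baseline, the subtracted mean would have a standard error of about 1.6 foci per replicate. Three biological replicates should then reveal a substantial reduction and show whether it repeats.

Yes, go ahead as planned. I am fairly confident that this design will tell you whether BLM loss reduces the telomere damage signalling that builds up during mitotic arrest.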